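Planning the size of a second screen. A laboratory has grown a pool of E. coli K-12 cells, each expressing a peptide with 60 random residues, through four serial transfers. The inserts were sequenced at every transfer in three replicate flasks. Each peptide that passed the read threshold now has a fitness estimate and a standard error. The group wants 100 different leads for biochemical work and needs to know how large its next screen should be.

Such data arise from a set of founding clones that are copied many times before sequencing. Mutation during propagation, or nonrandom library construction, can surround a founder with variants that differ by a residue or two. These can pass read filters and appear in every flask, and one family can supply a fifth of the sequences. If that family rises, a rate per sequence promises too many leads. If it falls, the rate promises too few. Redundancy has not been widely surveyed, so measure yours before budgeting.

1. Count the mismatched residues between every pair of peptides, including the constant flanks. Use edit distance if lengths differ.

2. Plot the distances. Unrelated peptides differ at about L(1 − Σp²) positions, where L is the random length and p denotes the residue frequencies. Here that is roughly 56, so near matches indicate kinship.

3. Apply single-linkage clustering, joining any peptides connected by a chain of distances within a cutoff. Choose a cutoff from a range where membership is stable. If there is none, inspect alignments and report results at several cutoffs.

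4. Tabulate family sizes and see how many apparent hits lie in the largest. If all families are singletons, counting sequences is valid.

5. Represent each family by the member with the highest w = 1/SE², since choosing the fittest favors lucky errors. Divide the significantly rising representatives, k, by the number of families, F. Calculate a binomial interval from k and F, and report both sequence and family totals.

6. Plan for about 100/(k/F) detectable families, and repeat the calculation at both ends of the interval.

This forecast assumes similar growth conditions and sequencing depth per clone. Detectable families may be a small and relatively harmless fraction of everything cloned. A lead has also only beaten the population mean, so any benefit still needs testing.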